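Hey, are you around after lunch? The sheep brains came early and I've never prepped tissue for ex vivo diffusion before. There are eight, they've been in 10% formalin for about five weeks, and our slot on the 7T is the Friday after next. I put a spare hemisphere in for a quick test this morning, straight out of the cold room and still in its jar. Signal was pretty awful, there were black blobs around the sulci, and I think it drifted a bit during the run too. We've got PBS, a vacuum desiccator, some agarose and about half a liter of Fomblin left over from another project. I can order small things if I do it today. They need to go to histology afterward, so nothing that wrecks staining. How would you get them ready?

Start washing today, since formalin and cold both shorten T2. The blobs are probably air, and the drift warming or movement.

1. Soak each brain in ten volumes of PBS at 4°C until your slot, changing it every day or two. Add 0.02% sodium azide (toxic, order today).
2. The day before, degas gently in PBS for about 30 minutes, rocking to free ventricular bubbles.
3. Blot, wedge into a snug container and cover with Fomblin, reusing it between brains. Degassed PBS works if you run short.
4. Leave overnight at scanner room temperature.
5. Start around b=4000 with the shortest TE.
6. Afterward, drain, rinse and return to formalin.

Put the spare through this first, retest it next week, and give histology a piece to confirm staining.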